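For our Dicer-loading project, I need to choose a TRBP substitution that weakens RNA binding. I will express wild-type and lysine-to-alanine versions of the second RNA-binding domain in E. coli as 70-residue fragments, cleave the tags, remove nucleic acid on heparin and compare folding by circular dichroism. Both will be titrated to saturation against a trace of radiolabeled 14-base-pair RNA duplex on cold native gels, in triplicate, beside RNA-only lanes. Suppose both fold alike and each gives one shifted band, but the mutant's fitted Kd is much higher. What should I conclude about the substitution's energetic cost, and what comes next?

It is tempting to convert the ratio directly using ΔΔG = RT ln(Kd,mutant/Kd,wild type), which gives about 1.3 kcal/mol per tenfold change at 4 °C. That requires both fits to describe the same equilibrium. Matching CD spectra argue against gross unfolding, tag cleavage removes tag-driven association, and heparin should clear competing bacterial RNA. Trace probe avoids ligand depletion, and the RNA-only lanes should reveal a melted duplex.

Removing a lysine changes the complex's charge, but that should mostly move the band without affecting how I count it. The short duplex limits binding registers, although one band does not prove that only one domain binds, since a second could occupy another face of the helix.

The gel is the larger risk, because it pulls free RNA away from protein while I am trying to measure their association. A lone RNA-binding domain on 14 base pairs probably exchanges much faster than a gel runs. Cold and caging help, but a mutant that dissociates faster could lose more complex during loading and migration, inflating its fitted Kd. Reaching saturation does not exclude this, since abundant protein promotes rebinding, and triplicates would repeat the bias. Before adding another assay, I should ask what the planned one would already show. Substantial dissociation in transit usually leaves label between the bound and free positions, so I can inspect the lane profiles for it. A single discrete band for each protein is reassuring, although it cannot exclude every small bias. Nor is there much scope for the mutant to form a different kind of complex, because I am comparing lone, similarly folded domains on a duplex about one binding site long. The rest of TRBP, which might supply other contacts, is absent.

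The ordinary interpretation is therefore justified. I will conclude that the substitution weakens RNA binding and calculate its cost from the fitted Kd ratio, with an interval from the triplicates. A hundredfold ratio, for example, would mean about 2.5 kcal/mol at 4 °C. I will quote the value for this fragment under these gel conditions, then move the substitution into full-length TRBP for binding and Dicer-loading tests, where the first domain may partly compensate.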